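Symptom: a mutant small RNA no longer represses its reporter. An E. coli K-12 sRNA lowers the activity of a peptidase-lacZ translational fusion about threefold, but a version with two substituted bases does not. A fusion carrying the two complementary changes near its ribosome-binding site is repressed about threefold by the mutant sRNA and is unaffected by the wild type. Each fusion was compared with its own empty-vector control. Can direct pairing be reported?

This pattern arises when changing either partner breaks a duplex and changing both restores it. The test can mislead when the same sRNA bases also pair with a second site in the mRNA. Repairing just one site may then give no rescue, or leave wild-type repression in place, and the sites must be compensated singly and together.

Here, however, the altered fusion responds fully to the mutant sRNA and escapes the wild type. Changing one site has switched specificity cleanly. Report direct pairing at that site. No further constructs are needed.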